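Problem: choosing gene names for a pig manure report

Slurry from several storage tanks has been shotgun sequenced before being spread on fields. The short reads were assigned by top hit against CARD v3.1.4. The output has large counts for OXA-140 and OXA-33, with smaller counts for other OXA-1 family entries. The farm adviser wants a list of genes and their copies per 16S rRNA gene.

Most pipelines normalize each row separately, which can inflate the gene list and divide one gene's abundance among several names. In this release, OXA-140 (705 bp) and OXA-33 (768 bp) are exact partial copies of OXA-4 (831 bp). Your leading candidate is therefore OXA-4, however small its own count and however familiar OXA-1 may be.

1. Align the reported references with all their relatives in the database. Fold each fully contained entry into the longer allele, retaining alternatives if several fit. This correction matters most.
2. Repeat the search with ties retained to see what fraction of reads is ambiguous.
3. Assemble each tank's reads and compare complete predicted genes with full-length references. Check runner-up matches, since fragments also score 100% identity.
4. Map reads back, looking for even depth and agreement at distinguishing bases. Keep variants separate if their differences have independent support.
5. Count every read once and calculate (gene reads / 831) / (16S reads / 16S length).

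Report the family, the supported allele and the merged labels. If assembly fails, write "an OXA-1 family gene, most likely OXA-4."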